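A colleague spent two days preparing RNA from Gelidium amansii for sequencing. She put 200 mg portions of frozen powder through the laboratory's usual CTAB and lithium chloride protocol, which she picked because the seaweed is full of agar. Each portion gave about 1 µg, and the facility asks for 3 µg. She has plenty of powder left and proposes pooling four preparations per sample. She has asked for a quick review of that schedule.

Switch to guanidine lysis and a silica column before pooling anything. Put the frozen powder straight into the guanidine buffer of a standard plant RNA kit and proceed promptly. Agar-producing reds usually yield at least four times more this way, generally with better integrity, probably because RNases are stopped quickly and precipitation losses are avoided. Agar alone does not call for CTAB, which mainly benefits phenolic-rich brown seaweeds. Evidence covers few species, so she should confirm with triplicates from one powder, seeking 3 µg and a 28S/18S ratio of at least 1.0.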